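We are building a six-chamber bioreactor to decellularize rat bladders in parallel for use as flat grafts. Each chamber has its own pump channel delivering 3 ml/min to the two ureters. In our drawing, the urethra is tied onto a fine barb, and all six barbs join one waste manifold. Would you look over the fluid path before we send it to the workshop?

Drop the urethral barbs. Cut the apex off every bladder and let it empty into a vented chamber, with a drain wide enough that the manifold adds no backpressure. Run water through all six channels together, and unblock or enlarge any opening where tissue swells or liquid collects.

As drawn, your rig would inflate the organs. That sounds helpful for detergent penetration, but expect double or triple the residual DNA, thinner grafts and heavy losses of collagen and glycosaminoglycan. Since the rig is new, check each chamber's first graft against untreated bladder.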